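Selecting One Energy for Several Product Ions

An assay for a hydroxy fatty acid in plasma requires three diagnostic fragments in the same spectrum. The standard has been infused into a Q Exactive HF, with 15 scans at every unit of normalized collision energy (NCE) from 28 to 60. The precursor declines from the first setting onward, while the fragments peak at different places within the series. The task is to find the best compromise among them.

An ordinary fit to all the measurements is appropriate here. Extra care is needed when a series on this instrument reaches below about NCE 18, because lipid mediator spectra there are often nearly identical. Such points count as a single energy, and predictions are reliable only above the flat region. The present series begins at 28, well clear of the usual edge, and the falling precursor confirms that the spectra already respond to the setting. No points need to be discarded, and extra scans at low energy would not help answer the question.

Begin by extracting the precursor and fragments with a 5 ppm tolerance. Express every signal as a fraction of the total in its own scan.

Describe each ion with a shifted, scaled log-normal function:

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

In this expression E denotes NCE, s controls height, δ moves the curve along the axis, and μ and σ determine its location and breadth. Estimate the parameters by Levenberg-Marquardt least squares, with bounds that keep σ and E+δ positive. Since one starting guess may lead to a local minimum, try a grid of guesses and select the solution with the smallest Akaike information criterion. The 33 settings comfortably exceed the minimum of five distinct energies.

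Next, graph observed minus fitted intensity against NCE. For Orbitrap data this dense, expect differences smaller than 0.1, and often smaller than about 0.03. Examine both ends for systematic departures before accepting a curve.

To obtain the assay setting, evaluate the three fitted fragment curves from 28 to 60 and multiply them at each energy. Choose the NCE with the largest product. This criterion penalizes any setting at which one required fragment is weak. Report the chosen value with the measured range, and confine predictions to that range.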